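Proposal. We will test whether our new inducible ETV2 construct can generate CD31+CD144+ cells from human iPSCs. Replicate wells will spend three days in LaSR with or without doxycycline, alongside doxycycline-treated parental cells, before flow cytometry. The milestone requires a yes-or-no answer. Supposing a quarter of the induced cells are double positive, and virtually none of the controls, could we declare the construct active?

Review. A genetic switch is being judged in a medium borrowed from another method, and such backgrounds can limit how many cells respond. With ETV2, LaSR can give about 30% purity where dense cultures in plain, insulin-free DMEM/F12 exceed 90%. The cause is unknown and labs disagree, so check that in your own line if you ever need an efficiency figure.

To mislead you, however, the effect would have to hide the response altogether, or your claim would have to rest on its size. You want a yes or no, and your supposed population is plainly visible. The controls share the medium, so it cannot account for the difference. Run the experiment in LaSR as proposed and, given that result, report the construct as active.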